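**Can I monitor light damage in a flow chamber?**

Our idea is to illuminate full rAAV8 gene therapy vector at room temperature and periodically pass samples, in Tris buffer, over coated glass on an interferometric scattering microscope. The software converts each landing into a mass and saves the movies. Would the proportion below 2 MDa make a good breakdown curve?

Reprocess the movies to include departures, which appear as negative masses. In phosphate-buffered saline on uncoated glass, unheated full rAAV8 gives broad counts in your chosen range without any fragments detectable by ultracentrifugation. Those counts occur at both signs and follow capsid departures. Whether your buffer and coating allow this is unsettled, but if they do, changing stickiness could masquerade as changing damage.

At each time point, count capsids in equal positive and negative mass windows and calculate departures/(landings + departures). Pass buffer alone through the chamber too. If it gives the same spread, troubleshoot the buffer or instrument. A mirrored spread that needs capsids and follows your ratio cannot be removed by subtracting that blank.

Where departures are rare or a distinct positive peak emerges, compare nuclease-treated and mock-treated portions to test for released DNA.

**Reply: Will that definitely give me a clean curve on this setup?**

No. These checks expose suspect counts without correcting them. Run the first and last samples by sedimentation velocity ultracentrifugation, and plot fragmentation only if it confirms smaller species.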